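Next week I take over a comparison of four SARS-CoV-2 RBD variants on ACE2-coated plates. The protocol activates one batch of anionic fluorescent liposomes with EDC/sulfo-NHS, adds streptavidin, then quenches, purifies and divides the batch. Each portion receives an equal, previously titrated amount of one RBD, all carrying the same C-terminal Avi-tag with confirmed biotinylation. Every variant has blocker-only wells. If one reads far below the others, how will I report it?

The natural move is to subtract each variant's blank and compare the signals, and here that is right. EDC/sulfo-NHS can silence a functional RBD when the RBD itself is coupled directly to the liposome. In my protocol, only streptavidin meets that chemistry. The variants arrive afterward, in equal amounts, through the same biotinylated tag on a shared batch, which is how variants should be compared. I'll run the plates as written, average the corrected replicates, and report the low variant as showing weaker ACE2 binding in this assay.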